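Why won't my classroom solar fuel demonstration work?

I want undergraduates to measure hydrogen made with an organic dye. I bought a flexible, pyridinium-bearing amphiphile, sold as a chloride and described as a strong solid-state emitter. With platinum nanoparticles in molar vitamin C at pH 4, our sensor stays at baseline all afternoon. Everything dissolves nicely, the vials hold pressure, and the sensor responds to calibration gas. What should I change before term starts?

That nice dissolution is the likely trouble. Dyes like yours waste their excitation in molecular motion until they are packed together. A molar solution sounds salty enough to force packing, but ascorbate can actually solubilise them, and chloride is a poor assembling partner. You need a charge-diffuse anion that joins the aggregate, such as iodide. It does not rule out using platinum.

Add sodium iodide stepwise to dye in your vitamin C solution. Find where the fluorescence yield stops climbing, and check for particles with a microscope. A reasonable first recipe is 0.1 mM dye, 3 nm platinum particles at about 8 µM platinum, and finally 25 µL of 1 M sodium iodide per millilitre of finished mixture. Purge with nitrogen and stir under white light at 100 mW/cm². Give a second vial water in place of iodide.

Have students make the suspension on the spot. Heating and slow cooling grows larger crystals that can be around ten times less productive. Only one dye family underpins these numbers, so rehearse with your own before class.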